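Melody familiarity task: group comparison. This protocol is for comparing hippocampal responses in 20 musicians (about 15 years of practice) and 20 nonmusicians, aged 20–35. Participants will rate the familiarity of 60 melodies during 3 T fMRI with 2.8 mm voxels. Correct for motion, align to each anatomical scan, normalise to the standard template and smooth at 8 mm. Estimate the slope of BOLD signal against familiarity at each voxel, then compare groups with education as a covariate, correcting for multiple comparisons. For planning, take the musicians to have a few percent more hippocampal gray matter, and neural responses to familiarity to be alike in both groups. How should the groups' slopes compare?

Let's follow the signal from tissue to slope. Each voxel mixes gray matter with white matter and fluid, and 8 mm smoothing mixes in more, so a slightly larger hippocampus suffers slightly less dilution. Could that make musicians look more responsive? In principle it could, but the effect is roughly proportional. If we take 3% more gray matter, a slope of 0.20 becomes about 0.206, and normalisation may shrink even that gap.

Now we compare it with what we can detect. With 20 people per group, we need a difference of roughly 0.9 between-person standard deviations for good power, even before correcting for multiple comparisons. Hippocampal slopes commonly vary between people by an amount comparable to their mean, so the tissue effect falls more than tenfold short.

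We might also ask whether template alignment treats the groups differently. These are all young adults with very similar anatomy, and any residual mismatch should be small beside the smoothing kernel, so that is unlikely to matter either.

We should therefore expect essentially equal slopes, with no reliable hippocampal group difference after correction. Any advantage from the musicians' extra gray matter would be a few percent at most and lost in ordinary variation.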